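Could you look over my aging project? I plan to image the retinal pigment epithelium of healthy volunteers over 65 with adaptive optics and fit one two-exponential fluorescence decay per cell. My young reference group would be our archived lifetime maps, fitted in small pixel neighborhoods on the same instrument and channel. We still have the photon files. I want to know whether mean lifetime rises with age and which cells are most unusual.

Reprocess the archive first. In this tissue, whole-cell fitting yields consistently longer mean lifetimes than neighborhood fitting, conceivably by capturing the faint end of the decay better. Your older group could therefore read longer with no age effect at all, and good fits would not warn you.

1. Run several recordings from each age group through both analyses. Labs do not all see the same behavior, and counts and software can change the gap.
2. Separate forward from backward scans and see how closely each cell agrees with itself. Expect poor agreement for components, moderate agreement for mean lifetime and very good agreement for phasors.
3. In both groups, add the raw histograms inside each complete cell, leaving out a one-pixel border. Fit two exponentials by maximum likelihood with a 300-photon minimum, keeping counts comparable.
4. Calculate phasor coordinates g and s from those histograms at the laser repetition frequency. Recompute any archived phasors too, since pooling moves them slightly.

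Test the age effect on image averages from the reprocessed data, and pick out unusual cells by g and s.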